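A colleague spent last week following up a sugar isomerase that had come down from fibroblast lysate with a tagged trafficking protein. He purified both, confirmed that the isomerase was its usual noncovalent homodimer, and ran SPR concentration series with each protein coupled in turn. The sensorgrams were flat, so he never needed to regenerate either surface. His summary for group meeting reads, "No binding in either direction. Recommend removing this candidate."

The measurements are reasonable, but the recommendation is premature. Reversing the assay never separated the isomerase subunits. If the bait caught lone subunits in lysate through their dimerization surface, these are exactly the traces he would get.

He should prepare a lightly activated, low-density, amine-coupled isomerase surface and note its level. Next comes a 30–60 second injection of 10 mM glycine, using the mildest effective pH between 3 and 2. Back in running buffer, half the immobilized signal should remain, because each singly attached dimer has shed one subunit. Only with that confirmed should he interpret a fresh bait series at 0.05–25 µM.

Another blank would then justify removal. Concentration-dependent binding would rescue the hit, provided that unrelated analytes do not stick and bait does not bind another acid-treated protein. Since evidence for this behavior is thin, he should also flow 15–20 residue isomerase peptides from inside and outside the interface over immobilized bait, screening at 20 µM and then titrating. Even a positive would establish neither native folding nor cellular function.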